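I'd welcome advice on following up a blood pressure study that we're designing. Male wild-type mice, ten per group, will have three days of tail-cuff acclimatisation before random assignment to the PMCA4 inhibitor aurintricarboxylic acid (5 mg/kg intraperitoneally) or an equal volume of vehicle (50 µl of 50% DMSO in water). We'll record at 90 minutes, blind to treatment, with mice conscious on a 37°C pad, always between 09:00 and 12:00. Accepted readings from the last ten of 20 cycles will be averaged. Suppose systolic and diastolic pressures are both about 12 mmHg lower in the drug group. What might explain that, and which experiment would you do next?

The injection delivers 25 µl of DMSO, roughly 1 g/kg in a 25 g mouse. This can cause irritation and transient cardiovascular effects, but both groups receive the same solvent and handling, and the acute disturbance should largely have settled by 90 minutes. Producing a 12 mmHg difference would require a substantial interaction between drug and solvent, which there is little reason to expect. Warming, restraint and time of day are likewise matched.

The more substantial question is which target is responsible. Aurintricarboxylic acid inhibits PMCA4 potently, but it is also a polyanionic, readily polymerising compound that binds many proteins. The dose is about 12 µmol/kg, which could give roughly tens of micromolar in extracellular fluid before protein binding and clearance. Free concentrations will be much lower, but other targets remain credible. This affects the attribution of the fall without undermining the fall itself.

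A parallel reduction in systolic and diastolic pressure fits lower peripheral resistance. Although inhibiting a calcium extrusion pump might be expected to constrict vessels, PMCA4 also restrains associated neuronal nitric oxide synthase by keeping local calcium low. Inhibition could therefore increase nitric oxide production and relax resistance arteries. Lower cardiac output could contribute, so heart rate is worth examining.

The result would support a real acute hypotensive effect, with PMCA4 inhibition and nitric oxide mediated dilation as a reasonable working explanation. The best next experiment is the same drug versus vehicle comparison in PMCA4 knockout mice and wild-type littermates, testing for a genotype by treatment interaction. Loss of the response in knockouts would support action through PMCA4, whereas a preserved fall would indicate another target. If the response is lost, resistance artery myography with and without a selective neuronal nitric oxide synthase inhibitor would test the downstream mechanism.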